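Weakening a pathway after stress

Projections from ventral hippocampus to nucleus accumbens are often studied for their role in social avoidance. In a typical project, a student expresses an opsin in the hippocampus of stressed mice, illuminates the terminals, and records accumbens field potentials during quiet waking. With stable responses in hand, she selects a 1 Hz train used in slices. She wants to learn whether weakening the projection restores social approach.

Delivering a train does not establish that a pathway has weakened. If behavior stayed the same, the student could not distinguish an irrelevant projection from a failed induction.

Transfer from slices depends on the preparation. Stimulation at 1 Hz can reverse potentiation in some circuits. In the awake mouse's orbitofrontal projection to dorsomedial striatum, however, 5 Hz and theta-burst are largely ineffective, although 60 Hz lasting minutes causes pronounced depression. The evidence is modest and inconsistent across laboratories, so each new preparation needs its own test.

She should compare 1 Hz with other patterns within her opsin's range, alongside equally stressed mice given only test pulses for the same duration. After recording 30 minutes before and after induction, she expresses peak-to-peak amplitudes from responsive electrodes as percentages of their baseline means and averages within each mouse. The effect equals the treated group's change less the control group's, reported with a confidence interval. A flat outcome calls for checks of evoked spiking and a positive control. Behavioral testing should follow only after depression is confirmed.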